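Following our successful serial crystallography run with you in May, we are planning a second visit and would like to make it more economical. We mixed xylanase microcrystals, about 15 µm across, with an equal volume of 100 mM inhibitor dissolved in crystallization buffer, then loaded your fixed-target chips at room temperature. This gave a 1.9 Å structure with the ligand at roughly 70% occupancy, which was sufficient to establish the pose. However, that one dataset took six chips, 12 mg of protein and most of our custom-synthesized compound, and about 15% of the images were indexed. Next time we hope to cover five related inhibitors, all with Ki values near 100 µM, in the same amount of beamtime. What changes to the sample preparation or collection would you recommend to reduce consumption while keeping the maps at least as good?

I would first aim for more indexed patterns per chip, since five inhibitors allow roughly one chip each.

1. Reprocess random subsets of May's data to find how few patterns establish the pose, then stop each collection at that count plus a margin.
2. Check May's hit rate. Mostly blank images call for better loading, with apertures around 7 to 10 µm and gentle suction. Many unindexed hits call for geometry refinement and multilattice indexing.
3. Practise loading smaller volumes with apo crystals under high humidity, aiming for 30 to 50% indexed.
4. Settle the crystals and remove most of the supernatant before soaking, which saves compound.
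5. Keep 50 mM inhibitor initially, as occupancy was incomplete. Test 10 mM with a longer soak, adopting it if the density holds.
6. If your inhibitors are charged, they may bind more weakly at the crystallization pH, so measure inhibition there and at a few other values. A well-buffered soak at a more inhibitory pH could save compound, provided diffraction holds.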